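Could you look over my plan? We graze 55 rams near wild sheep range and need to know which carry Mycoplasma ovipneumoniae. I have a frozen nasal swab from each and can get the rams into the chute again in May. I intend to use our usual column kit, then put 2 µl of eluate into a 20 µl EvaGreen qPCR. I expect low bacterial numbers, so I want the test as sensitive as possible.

Make two changes: test a 1:10 dilution alongside each extract, and sample deeper in May. Column-purified nasal DNA can be so inhibitory that diluting it finds several times more positives, yet even then most carriers may escape detection.

1. In May, have someone trained pass a long swab ventromedially through one nostril to the nasopharynx, using the distance to the inner corner of the eye as a depth guide. Expect more target, less background DNA and less inhibition.

2. Quantify the DNA in all extracts. Around 200 ng per reaction, or 100 ng/µl in your setup, is a warning. It is not a validated limit, and background DNA is only a suspected cause.

3. Mix 5 µl of each extract with 45 µl of nuclease-free water, and run both versions for every ram. Amplification with the correct melt peak in either well counts as positive.

4. Subtract the neat Cq from the diluted Cq. Uninhibited samples should match the magnitude of your standard curve slope, about 3.3. Clearly lower or negative values indicate inhibition.

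5. Tally dilution-only and neat-only positives for each swab type, and choose your routine dilution accordingly. Looking only at samples positive in both wells would exclude the worst affected.

6. For inhibited samples, multiply the quantity in the diluted well by ten. Use a further dilution or a spiked control to check for remaining inhibition.

7. Verify a subset, including negatives, by conventional 16S or nested rpoB PCR with sequencing. Related mycoplasmas also give 16S bands, so a band alone is not enough.

Describe the frozen swab results as detectable shedding, and don't clear any ram on them. The evidence for the size of the gain is limited, so trust your own paired wells. If they differ by about 3.3 cycles and dilution rescues nothing, use neat DNA.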